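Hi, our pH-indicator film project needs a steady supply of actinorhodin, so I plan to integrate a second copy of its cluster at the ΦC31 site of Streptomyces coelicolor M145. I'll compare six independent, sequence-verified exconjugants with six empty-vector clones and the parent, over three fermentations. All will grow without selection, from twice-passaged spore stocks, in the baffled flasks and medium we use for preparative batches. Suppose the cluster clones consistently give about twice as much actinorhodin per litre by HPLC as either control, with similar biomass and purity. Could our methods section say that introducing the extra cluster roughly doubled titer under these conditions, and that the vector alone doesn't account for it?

We can credit a titer change to added genes when the strains differ in nothing else that matters, so let's see what else could differ. Integration at the ΦC31 site interrupts a chromosomal gene and can itself alter antibiotic production. However, our empty-vector clones share that insertion and backbone, and the cluster clones outproduce both them and the parent.

Next we might worry about picking a lucky clone, since S. coelicolor is genetically unstable and its pigment output varies between isolates and batches. A chance mutation or a good flask could explain one high producer, but hardly six independent, verified exconjugants that consistently beat six controls over three fermentations.

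Would the advantage hold under working conditions? Gains seen in fresh isolates under selection can fade with passage or a change in aeration or medium. Here we are already using twice-passaged spores, no antibiotic, and the preparative flasks and medium. Any loss of the insert over that period is included in the result, and would tend to shrink the difference.

Then we have the measurement. Actinorhodin's colour depends on pH, and other pigments can contribute to a crude absorbance reading, but HPLC separates the product from those compounds. Similar purity argues against an impurity inflating the figure, and similar biomass means we haven't simply grown more mycelium. Amount per litre is also exactly what titer means.

Finally, we haven't shown whether the gain comes from more biosynthetic enzymes directly or from the extra copy of the cluster's activator, actII-ORF4. Either would be a consequence of introducing the cluster, though, and our sentence claims neither a mechanism nor performance at another scale.

With those results, there is little risk that the wording overstates the evidence. We can run the comparison as planned and use the sentence as written.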